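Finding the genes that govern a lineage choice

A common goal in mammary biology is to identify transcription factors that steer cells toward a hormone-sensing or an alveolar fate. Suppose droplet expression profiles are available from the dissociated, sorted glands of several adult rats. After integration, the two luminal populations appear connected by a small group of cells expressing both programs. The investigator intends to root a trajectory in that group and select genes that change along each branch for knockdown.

The gene list depends on whether the root consists of single cells. Luminal neighbors can stay joined through digestion and sorting, raising estimated doublet rates to around 30%. The platform's much lower rate covers only chance encounters. A trajectory rooted in attached pairs would simply present ordinary lineage markers as fate regulators.

Return to the unintegrated samples and cluster each one. Score the cell cycle, retaining proliferating clusters distinguished by genes such as Mki67. Then build a synthetic doublet by taking each parent's mean normalized expression and averaging the two. Remove the bridge as putative doublets when all four conditions hold:

1. It correlates with the synthetic profile at 0.99 or above, and less well with either parent.
2. Its UMI and gene counts exceed those of both parents.
3. It has no markers of its own.
4. DoubletFinder calls gather there, using a 20% expected rate, pN = 0.25 and pK swept per sample.

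Merge the cleaned samples and repeat at 10% before considering a trajectory. These cutoffs are working choices, and rare intermediates may exist, so verify any surviving bridge by staining intact tissue.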